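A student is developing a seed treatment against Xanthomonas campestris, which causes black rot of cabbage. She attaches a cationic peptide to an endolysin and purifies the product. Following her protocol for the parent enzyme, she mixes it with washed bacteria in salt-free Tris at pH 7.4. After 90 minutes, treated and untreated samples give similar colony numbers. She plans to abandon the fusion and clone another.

**1. Why is her decision premature?**

She has sampled one environment at one moment. A fusion that looks inert there may kill by several logs in another buffer at the same pH, or in mildly more alkaline Tris. Leaving out salt does not prevent this, and a fusion need not share its parent's preferences.

**2. Which experiment should come before more cloning?**

She should compare four suspensions of roughly a million CFU/mL: 20 mM Tris at pH 7.4 and 8.0, and 20 mM HEPES at both values, adjusted at a temperature the bacteria tolerate. Each needs its own storage-buffer control. She neutralizes and plates at 0, 1, 3, 6 and 12 hours, then computes log10(control CFU/treated CFU) wherever controls remain healthy.

**3. What could she conclude if only HEPES supported killing?**

If three independent cultures met a threshold chosen beforehand, such as one log, she could call the fusion conditionally active. That would establish neither a mechanism nor a general advantage for HEPES. Performance on seeds would need its own test.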